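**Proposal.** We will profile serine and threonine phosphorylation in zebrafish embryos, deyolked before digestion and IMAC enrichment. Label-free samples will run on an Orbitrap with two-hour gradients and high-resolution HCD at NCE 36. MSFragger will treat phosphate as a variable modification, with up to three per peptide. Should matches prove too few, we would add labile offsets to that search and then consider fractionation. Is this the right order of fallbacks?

**Review.** Yolk proteins swamping the signal would be the usual concern, but you remove the yolk beforehand.

My concern is that the fallback adds a description of what the measurement produces while keeping a description of what it mostly eliminates. Candidates of the second kind have little evidence to offer. They probably also make chance matches more competitive, so that genuine ones need higher scores, although the reason is not established.

At NCE 36, most phosphate should dissociate, which puts your variable modification in that second category. Adding offsets may well improve the count, and so look like a complete repair. You could then spend embryos on fractionation while recoverable spectra remain in the first files.

Make the first fallback a replacement of variable phosphate by offsets. For human label-free samples near this energy, the fully labile search exceeds hybrid by about 15% in matches, and hybrid catches up only around NCE 25. I expect the same direction in fish, but can't promise the size.

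Specify labile offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, which cover up to three phosphates with no variable phosphate at all. Add delta mass localization and a −18.01056 fragment remainder, with neutral loss removal on. Compare this with hybrid on a few embryo runs at 1% FDR, counting unique peptides too, and fractionate only if coverage is still inadequate.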